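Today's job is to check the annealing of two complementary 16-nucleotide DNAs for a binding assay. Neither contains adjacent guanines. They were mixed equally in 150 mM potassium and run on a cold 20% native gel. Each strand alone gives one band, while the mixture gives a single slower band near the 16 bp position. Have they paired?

Ordinarily I would read the slower band as strands associating, which can mislead when DNA folds into a two-tetrad quadruplex, since certain loop arrangements slow a single strand that much. That fold needs runs of guanines, though, and these strands have none. The ordinary reading holds.

The new band appears only when both partners are present, lies where their duplex should, and replaces the individual bands. I will record the duplex as formed, note the loading concentration, and release it for the binding assay.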